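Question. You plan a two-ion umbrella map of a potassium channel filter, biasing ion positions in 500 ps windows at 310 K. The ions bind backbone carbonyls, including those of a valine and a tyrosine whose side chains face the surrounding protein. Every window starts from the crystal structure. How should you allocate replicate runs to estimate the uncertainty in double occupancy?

Model answer. The binding groups are attached to parts that can switch shape and that nothing controls. When such switching is slower than a run, repeats from one starting point tend to share an error, so their agreement overstates the accuracy.

Here the valine or tyrosine rotamer could reposition a carbonyl. Replicates might then agree closely while all missing a stable state. For this filter that is only a suspicion, so first plot every site-lining residue's torsions by window, looking for rare flips or changes with occupancy.

A side chain can govern the map through its backbone without touching an ion. For any flagged torsion, allocate runs by rotamer: compute one map for each, with the same dihedral restraint in every window and separate WHAM analyses. Then compute the torsional profile with zero, one and two ions held in place, starting from each rotamer. Replicate within this design, and report each map's uncertainty as conditional on its rotamer.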